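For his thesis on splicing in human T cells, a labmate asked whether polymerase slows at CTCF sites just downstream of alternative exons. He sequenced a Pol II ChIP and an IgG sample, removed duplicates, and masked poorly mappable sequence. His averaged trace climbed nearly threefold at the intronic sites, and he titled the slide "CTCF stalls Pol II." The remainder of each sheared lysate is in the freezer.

The title goes beyond the evidence. Chromatin at these sites can give a bump this large without any immunoprecipitation, probably because it breaks and dissolves readily. Neither of his filtering steps removes that excess, and IgG often yields too few reads to expose it.

He should make input libraries from the frozen lysates, matching the ChIP in depth and processing. Next he should pair each site with an unbound position in the same transcript, equally far from a splice site, and plot ChIP and input for both groups. The deciding quantity is ChIP reads per input read at CTCF sites, divided by the same ratio at the partners. Fisher's exact test on those four counts assesses each bin, with label shuffling to calibrate the threshold. Promoter enrichment should survive the division.

A value near one means no detectable enrichment beyond input. A larger value could still reflect a trough in input or nonspecific recovery from active genes. He should inspect the input curve and find a matching sense-strand peak in nascent RNA before claiming a pause.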